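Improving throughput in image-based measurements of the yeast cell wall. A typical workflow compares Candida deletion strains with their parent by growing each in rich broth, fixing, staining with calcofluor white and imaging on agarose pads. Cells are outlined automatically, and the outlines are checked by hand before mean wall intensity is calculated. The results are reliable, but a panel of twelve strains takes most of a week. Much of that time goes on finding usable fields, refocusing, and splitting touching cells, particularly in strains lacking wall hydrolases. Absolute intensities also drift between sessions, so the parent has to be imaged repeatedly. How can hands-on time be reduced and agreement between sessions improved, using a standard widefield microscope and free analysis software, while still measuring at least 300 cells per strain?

The biggest saving should come from replacing agarose pads with a glass-bottomed 96-well plate coated with concanavalin A. Sonicate fixed cells briefly, stain, and spin them down as a sparse monolayer, trying two or three densities. Nearly every field is then usable and flat. With a motorised stage and autofocus, collect 15 to 20 fields per well automatically. On a manual stage, follow a fixed pattern, focusing in brightfield to avoid bleaching.

Segment with Cellpose or YeaZ, preferably on transmitted-light images so that outlines don't depend on staining. Broth-grown hydrolase mutants may remain partly joined, so fine-tune Cellpose on your existing corrected outlines, including theirs. Measure background-subtracted intensity in a thin peripheral ring using Fiji or CellProfiler, excluding septa and shared edges. Validate against one hand-checked panel, then inspect only a random 5 to 10% of outlines.

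If a C. albicans cht3 null still needs splitting by hand, try harvesting it straight from nutrient-poor Winge agar at 30°C, where it can separate normally. Other hydrolase mutants may not, and staining differences may change, so check both before switching, and grow the parent the same way.

For drift, harvest at the same log-phase density and stain the whole panel together, with fixed cell numbers and one solution of about 10 µg/ml calcofluor. Warm up the lamp, lock exposure and gain, and apply flat-field correction. Normalise to parent wells on each plate. Aliquots of one fixed reference batch will reveal staining drift, while fluorescent beads isolate the microscope's contribution.

Each biological replicate should then fit in one session. If multiwell plates don't suit the microscope, coated multiwell coverslip chambers offer much the same benefit.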